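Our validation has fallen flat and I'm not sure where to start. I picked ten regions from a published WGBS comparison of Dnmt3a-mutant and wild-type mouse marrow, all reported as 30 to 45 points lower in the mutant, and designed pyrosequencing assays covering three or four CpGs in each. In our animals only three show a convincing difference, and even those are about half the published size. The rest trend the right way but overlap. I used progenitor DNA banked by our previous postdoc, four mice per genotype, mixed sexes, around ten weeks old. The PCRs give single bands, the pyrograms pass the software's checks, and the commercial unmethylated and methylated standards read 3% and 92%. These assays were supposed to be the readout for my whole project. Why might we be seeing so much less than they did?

My best bet is that your samples differ from theirs, since the standards suggest the assays broadly work.

1. Cell type, age or allele may differ. Heterozygous mutants show smaller losses than nulls, so check their methods and test fresh, matched material.
2. The banked DNA may be from cultured, mislabelled or incompletely recombined cells. Check the records and regenotype it. Mutants retaining some DNMT3A activity, such as R878H/+, can partly remethylate during two weeks in cytokines, probably because DNMT3A stays high, whereas nulls barely move. If yours were expanded, retest on uncultured marrow.
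3. Your CpGs may miss the affected core. Extract those exact positions from their data and redesign where needed.
4. Top hits usually shrink on replication. Favour broad, well-covered regions seen in a second dataset.

Start with the culture records, CpG lookup and genotyping, and run a 50:50 standard mix, since endpoints can't reveal PCR bias. If matched samples still disappoint, keep your three working assays and choose more from your own capture data.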